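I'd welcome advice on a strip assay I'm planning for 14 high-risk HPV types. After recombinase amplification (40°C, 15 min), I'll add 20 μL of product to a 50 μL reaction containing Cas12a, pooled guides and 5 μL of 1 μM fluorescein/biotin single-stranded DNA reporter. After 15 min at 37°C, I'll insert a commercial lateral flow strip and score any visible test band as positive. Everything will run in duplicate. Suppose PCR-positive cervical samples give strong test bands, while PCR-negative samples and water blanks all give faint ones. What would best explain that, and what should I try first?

On the usual strip, gold particles carrying anti-fluorescein antibody bind the reporter, and intact reporter anchors them through biotin at the first, streptavidin line. Any gold that passes is caught at the test line. Cleavage lets it pass, but so does incomplete capture. Too little reporter leaves gold untethered, while too much fills the streptavidin sites with free reporter.

You are adding 5 pmol per reaction. Capture capacity is roughly in the picomole to tens of picomoles range and varies between products, so you cannot assume that amount is balanced. Even slight leakage matters when any visible band counts as positive.

The best explanation for uniformly faint negatives is therefore background from gold escaping the capture line. The water blanks argue against cross-reaction with human DNA or low-level infection. Amplicon contamination is possible, but after amplification it would more often give strong or erratic bands.

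First, run strips with intact reporter in reaction buffer, without Cas12a or amplification product, at about 0.5, 1, 2, 5, 20 and 50 pmol, keeping volume and reading time fixed. A faint band at 5 pmol would confirm that no cleavage is needed to produce it. Choose the cleanest amount and check that weak positives remain detectable. If a trace persists, score against a matched blank. If the 5 pmol strip is already clean, add back the other reagents separately to locate nuclease activity or contamination.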